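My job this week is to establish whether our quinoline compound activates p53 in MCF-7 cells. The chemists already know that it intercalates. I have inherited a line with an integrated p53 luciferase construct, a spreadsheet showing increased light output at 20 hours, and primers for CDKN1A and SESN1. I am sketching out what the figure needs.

Ordinarily I would confirm the luciferase by qPCR and compare with doxorubicin, but both readouts share a weakness. Histone-evicting intercalators, including doxorubicin itself, can raise an integrated reporter with no p53 present, and at least one raises the natural targets as well.

So the central panel must compare wild-type cells with matched p53 knockouts in both assays. I will pool clones and confirm the missing protein after dosing. Etoposide gives me DNA damage with intact nucleosomes, so its reporter signal should require p53. CBL0137 gives me chromatin damage and should work in both lines. I need tight dose steps because the curve may be bell-shaped.

After correcting for cell number and checking background, I will plot both the ratio to vehicle and the difference from vehicle. A collapsed knockout baseline could make a tiny output look impressive.

If knockout eliminates induction, I can write "p53-dependent." Otherwise, some of it is independent, and I will look for FACT moving into the chromatin pellet while measuring γH2AX in parallel. Published experience is mixed, so I need to see how these controls behave here.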